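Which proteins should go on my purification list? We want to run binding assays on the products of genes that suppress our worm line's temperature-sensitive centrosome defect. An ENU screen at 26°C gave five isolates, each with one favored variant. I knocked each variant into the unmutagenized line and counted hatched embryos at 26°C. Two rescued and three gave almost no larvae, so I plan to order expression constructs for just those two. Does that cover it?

Your list may be missing real suppressors. Those three isolates could have survived 26°C with assistance from background mutations that your knock-ins lack. Before finalizing the order, try the parent at 25.5°C, 25°C and onward until some larvae appear. Compare hatching in the knock-ins, parent and isolates at each half degree across that range. Near the parent's limit, even modest improvement can turn dead embryos into survivors. Add any protein whose variant reproducibly rescues there. Cross one off only when that fails and undoing the variant in its isolate makes no difference.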